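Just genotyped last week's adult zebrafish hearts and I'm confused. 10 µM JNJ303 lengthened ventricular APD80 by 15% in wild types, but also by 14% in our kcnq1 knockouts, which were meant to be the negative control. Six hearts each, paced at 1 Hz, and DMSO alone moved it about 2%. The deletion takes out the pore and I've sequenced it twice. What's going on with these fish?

Your fish are probably fine, and the drug is most likely acting off target. JNJ303 blocks mammalian IKs with an IC50 of about 60 nM, but barely blocks the zebrafish channel at 10 µM, even with KCNE1. Equal prolongation without the pore fits that.

- The real target is unknown. IKr dominates zebrafish repolarisation, but JNJ303 mainly delays the early phase, which argues against IKr block. If you want to pursue it, try 0.1, 0.3, 1 and 10 µM in both genotypes with time-matched DMSO, or voltage clamp knockout myocytes and test the calcium current and E-4031-sensitive tail.
- A second kcnq1 copy is less likely, but check for annotated paralogues and test their ventricular expression by RT-qPCR.

Start with your existing recordings. Compare baseline APD80 between genotypes, then calculate APD80 minus APD25 before and after drug. IKs or IKr block should lengthen this late phase, so a longer APD25 with an unchanged late phase suggests another target, though small effects can be missed.

To test for IKs, use 100 µM chromanol 293B, which does block the zebrafish channel. Look for late prolongation confined to wild types. You can add 1 µM HMR 1556 in separate hearts as a second blocker, but confirm its potency on the zebrafish channel.

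IKs may contribute little at 1 Hz. Faster pacing, or IKr block with E-4031 (10 µM for 30 minutes, then maintained), gives you a better chance of exposing it. Meanwhile, don't report the 15% as IKs block.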